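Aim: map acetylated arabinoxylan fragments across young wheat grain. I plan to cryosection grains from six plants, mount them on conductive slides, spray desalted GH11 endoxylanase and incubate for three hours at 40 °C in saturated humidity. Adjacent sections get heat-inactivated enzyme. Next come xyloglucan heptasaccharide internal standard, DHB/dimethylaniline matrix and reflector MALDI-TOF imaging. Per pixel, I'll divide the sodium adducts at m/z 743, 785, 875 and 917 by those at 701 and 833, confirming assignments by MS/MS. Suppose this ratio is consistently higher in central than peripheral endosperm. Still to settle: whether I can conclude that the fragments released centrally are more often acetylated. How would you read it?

Your masses fit sodium adducts of five and six pentoses at 701 and 833, with one or two acetyl groups adding 42 each. The question is whether something other than fragment composition could create a regional difference in their ratio.

Central and peripheral endosperm differ in starch, protein and salts, so ion suppression and sodium availability will vary. However, you are comparing closely related molecules as the same adduct within each pixel, which should cancel most of that variation. Acetylated fragments may ionise more efficiently, but this would mainly rescale the ratio everywhere. Hexose oligomers from starch or fructan fall at other masses, including 689 and 851, while MS/MS and the inactive-enzyme sections address other overlaps and pre-existing fragments. Diffusion during incubation would tend to blur a gradient.

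Digestion deserves more thought, because the inactive-enzyme sections cannot show what happens to fragments once they are released. Acetyl migration leaves their mass unchanged, and chemical loss should be small without alkaline conditions. Grain esterases could remove acetyl groups unevenly, although nothing here points to enough activity to create the pattern. GH11 also cuts according to substitution and accessibility, so it may sample different portions of the polymer in each region. Both possibilities would matter if you claimed that the intact central walls carry more acetyl groups, but your claim concerns the fragments the digestion yields, which is what you measure.

I would go ahead as planned and accept your reading. Among the five- and six-pentose fragments released under these conditions, a consistently higher ratio indicates that central ones are more often acetylated. I am fairly confident that the risk of an artefact overturning this relative comparison is low.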